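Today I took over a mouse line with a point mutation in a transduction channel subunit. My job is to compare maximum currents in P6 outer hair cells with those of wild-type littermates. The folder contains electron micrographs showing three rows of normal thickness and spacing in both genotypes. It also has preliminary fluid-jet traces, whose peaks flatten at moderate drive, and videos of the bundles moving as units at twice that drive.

Can I trust a plateau here? I would doubt one if the bundles had extra, thickened or crowded rows. Those can move poorly and split before all their channels open, which is the reason for placing an excitatory step between two safe bursts and comparing the responses. These bundles have three ordinary rows, however, and they saturate well within the drive they tolerate. A plain sinusoid will do.

1. I will match age and cochlear position across genotypes, use the same solutions, and have someone code the animals so that I record blind.

2. I will establish whole-cell voltage clamp at −80 mV and note series resistance, capacitance and leak, applying acceptance limits chosen beforehand.

3. I will align the jet with the bundle's axis of sensitivity, keep tip size and distance consistent, and check that no steady flow deflects the bundle at rest.

4. I will record a small reference response, then deliver five-cycle bursts at 50 Hz with gradually increasing amplitude, leaving several seconds between sweeps and watching the bundle throughout.

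5. Once the peaks flatten and another increment adds no current, I will stop increasing the drive and collect a few repeats.

6. I will repeat the small stimulus and discard any sweeps taken after visible damage or a lasting loss of current.

7. For each cell, I will subtract the current in the inhibitory phase from that at the excitatory peak and average the magnitude over saturated cycles. That is its maximum. A cell lost before saturation gives only a lower bound.

8. I will report the genotype difference with a confidence interval, allowing for cells that came from the same mouse.

If the mutant plateau is lower, I can report a smaller maximum current. Whether that reflects fewer working channels or less current through each will take a separate experiment.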